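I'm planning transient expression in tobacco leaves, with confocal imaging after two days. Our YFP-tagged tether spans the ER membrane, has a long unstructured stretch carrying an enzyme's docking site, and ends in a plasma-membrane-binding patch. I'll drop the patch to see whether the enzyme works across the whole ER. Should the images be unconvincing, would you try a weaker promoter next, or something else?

Before adjusting expression, I'd ask whether the piece you're discarding does anything else. Functions that rely on shared structure tend to fail together, and the one you had in mind takes all the blame. That happens with the lipid bridge ATG2A, where mutations aimed at lipid transfer can weaken membrane tethering too.

Your patch might both attach the tether and keep it well behaved. If so, lost enzyme activity would seem to prove a need for contact sites, when the enzyme simply lacked a working scaffold.

My suspicion comes from yeast Ist2. Deprived of its plasma-membrane-binding end, it can end up misplaced, in what look like aggregates, even with its own promoter. An unrelated plasma membrane anchor puts it right, so its floppy tail probably needs holding at either end. The evidence is mixed between labs and concerns just one tether.

So don't bank on lower expression. Image your truncation next to the intact protein and an ER marker, and include a version with a substitute anchor. If only the unanchored one misbehaves, move the docking region, with a spacer, onto a trusted ER protein. That strategy is untried, so confirm an ER network and enzyme recruitment before measuring activity.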